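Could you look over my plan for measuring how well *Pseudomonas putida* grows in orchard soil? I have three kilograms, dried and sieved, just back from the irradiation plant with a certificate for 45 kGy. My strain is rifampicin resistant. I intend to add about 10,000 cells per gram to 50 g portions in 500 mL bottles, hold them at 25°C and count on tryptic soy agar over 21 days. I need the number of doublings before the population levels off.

Most people would trust the certificate, work cleanly and score every colony as *P. putida*. But the certificate records only a dose. Drying generally makes bacteria more tolerant of radiation, and organisms such as *Deinococcus* can survive doses like yours. When you add water, they can multiply on nutrients from killed cells. Ten survivors per gram doubling twice daily would pass a million within nine days, although an initial plate would probably show nothing. There is little evidence on how common this is, so check your own batch.

1. Rewet some soil now, incubate it and plate it at intervals. Hold the plates for at least a week for slow growers.
2. If colonies appear, autoclave the moist soil in its bottles within a few days of inoculating, and retest. For your portions, start with 20 minutes at 123°C. Heat changes soil chemistry, so give every bottle the same treatment.
3. Leave three bottles uninoculated, matching the others in moisture, temperature and handling. Plate them on every sampling day through day 21, and state your detection limit. These bottles reveal the late regrowth that an initial test misses.
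4. Add washed cells to the rest, measure recovery that day and keep sampling until the counts level off.
5. Spread each dilution on agar with and without rifampicin. Check that uninoculated soil gives nothing on rifampicin, then use the paired counts to estimate f, the fraction that is your strain.
6. Calculate net doublings as log2(fN/N0), with N the total count and N0 your strain's day-zero count, both per gram of dry soil.

If the controls remain blank and the two media agree, your ordinary counts are adequate and no more sterilization is needed. If survivors do grow, f corrects the count, but it cannot undo any competition that your strain experienced.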